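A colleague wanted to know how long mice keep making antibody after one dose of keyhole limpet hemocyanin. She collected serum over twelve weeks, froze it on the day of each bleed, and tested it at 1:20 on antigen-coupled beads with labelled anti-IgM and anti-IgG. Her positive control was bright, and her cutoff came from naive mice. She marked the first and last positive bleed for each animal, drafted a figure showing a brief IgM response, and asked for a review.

The figure may understate the response at both ends. Promptly frozen serum retains active complement, which probably attaches to bead-bound antibody and obstructs the secondary. Signals can be roughly two- to tenfold too low, so weak bleeds read as negative while a strong control still passes. Diluting further can recover abundant IgG but may never reveal scarce IgM.

The main remedy is to heat the serum and keep the dilution low. Evidence for this is narrow and other labs' results are mixed, so she should verify it with her antigen.

1. Split early, peak, late and negative sera. Heat one aliquot of each at 56°C for 30 minutes before dilution. Longer or repeated heating may damage IgM.
2. Run both aliquots together at 1:20, 1:40, 1:80 and 1:160, measuring each isotype separately.
3. Divide heated by unheated median fluorescence. Suspect interference if the ratio clearly exceeds that of negatives, or if unheated signal rises with dilution.
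4. Calculate cutoffs as the mean plus three standard deviations of about 25 negatives for each isotype, treatment and dilution. Heating can raise cutoffs by up to about half, so her old ones risk false positives.
5. Choose the dilution that best separates weak positives from negatives, starting with heated serum at 1:20, and treat every bleed identically. Omit heating if it damages the antibody or does not improve separation.
6. Confirm that heated signals fall steadily with dilution and that antigen-free beads stay near background.
7. Test the cause, since heating may also alter epitope accessibility. Add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. Signal should fall toward the unheated value. Reheating should restore IgG, although IgM may recover partly or not at all.

She should report any remaining negatives as not detected under these conditions.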